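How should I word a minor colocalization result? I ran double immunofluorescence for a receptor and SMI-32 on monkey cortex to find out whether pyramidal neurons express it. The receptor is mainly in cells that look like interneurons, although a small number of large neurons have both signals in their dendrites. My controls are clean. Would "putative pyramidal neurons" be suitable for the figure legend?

Call them "large SMI-32-positive neurons of undetermined type" for now. SMI-32 also labels some big multipolar cells, probably interneurons. Their frequency is uncertain, but even rare ones could explain your whole subset.

Trace the dendrites through confocal stacks, looking for a pyramidal soma and a dominant apical dendrite pointing toward the pia. Then costain the same area for the receptor and neurogranin, keeping the receptor protocol unchanged. Write "pyramidal" only if both checks support it. Multipolar cells lacking neurogranin are probably interneurons, and mixed findings remain unresolved.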